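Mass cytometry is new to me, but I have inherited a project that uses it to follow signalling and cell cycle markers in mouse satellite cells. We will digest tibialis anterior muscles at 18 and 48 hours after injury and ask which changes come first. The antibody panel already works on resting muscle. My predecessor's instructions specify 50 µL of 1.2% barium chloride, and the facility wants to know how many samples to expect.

Before counting samples, I need to change the injection. Whatever instrument I use, it only sees cells that outlive the injury. At 50 µL, most satellite cells would be gone by my first collection and division would be pushed back, leaving few events and a misleadingly slow trajectory. The effect largely washes out later, which explains why the recipe works for regeneration.

I am switching to 10 µL at the same concentration, accepting that roughly half the cells will still disappear. Severe freezing would be worse, and cardiotoxin has the same dependence on volume.

Since nobody has pinned down the ideal amount, I will first try both time points alongside uninjured mice. The ratio of injured to uninjured counts per muscle gives the fraction left. Pax7-stained sections at several levels will let me confirm the loss and look for undamaged patches, which call for better needle placement.

Muscles per sample will then equal the satellite cell events I need divided by a cautious estimate of events acquired per muscle. Counts will accompany all marker frequencies.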